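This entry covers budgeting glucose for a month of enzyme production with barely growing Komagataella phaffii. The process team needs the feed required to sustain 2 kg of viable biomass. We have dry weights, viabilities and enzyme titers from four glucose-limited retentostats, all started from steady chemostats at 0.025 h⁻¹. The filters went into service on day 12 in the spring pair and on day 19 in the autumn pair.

1. Separate the runs by chemostat duration before calculating anything. Steady state does not guarantee equal adaptation to scarcer glucose. In this yeast, roughly another week of slow growth can almost double later maintenance and lower viability and biomass yield, so a pooled budget may suit neither schedule.

2. Fit maintenance, mS, for each run using qS = μ/YXS + mS + qP/YPS. Here μ is growth rate, qS and qP are specific uptake and production rates, and the Y terms are maximum biomass and product yields. Use viable biomass and allow for death, because dead cells are retained too.

3. Multiply mS + qP/YPS by 2 kg to obtain the hourly glucose demand without growth or death. Any error in mS carries straight into the budget.

4. Use the spring values, and specify a production switch at about seven volume changes (12 days), once steady state is confirmed. The budget presupposes that history.

5. Test replicated runs at different durations before permitting later switches, because evidence is limited and no safe cutoff is known.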